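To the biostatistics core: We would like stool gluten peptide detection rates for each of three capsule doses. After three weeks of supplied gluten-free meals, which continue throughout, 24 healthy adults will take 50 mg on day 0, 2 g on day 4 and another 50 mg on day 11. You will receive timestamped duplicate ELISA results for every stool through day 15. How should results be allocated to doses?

Reply: Your schedule puts a weak stimulus in the wake of a strong one, and the assay can't tell their products apart. Whenever release stops and restarts, dividing the record at each new dose, or at the first blank, hands some of the earlier output to the later dose. Your second 50 mg could then seem more detectable than the first.

After 2 g, peptides can be absent for days and show up again a week or more from ingestion. Their concentration is much like that after 50 mg, so neither intervening negatives nor a cutoff will sort them.

We would time each positive from every preceding dose, using working windows of 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g, and allocate it only when just one applies. The 2 g window reaches day 12 at the earliest, and its end is unknown, so days 13 and 14 are doubtful too. Anyone whose only final-dose positives fall in the overlap would be listed as "indeterminate, possible carryover", and we would give rates counting them first as detected and then as undetected. Since everyone shares this overlap, the design cannot isolate the final dose. If possible, move it to day 18, a conservative but unvalidated gap, require negative stools as well, and extend collection to day 22.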